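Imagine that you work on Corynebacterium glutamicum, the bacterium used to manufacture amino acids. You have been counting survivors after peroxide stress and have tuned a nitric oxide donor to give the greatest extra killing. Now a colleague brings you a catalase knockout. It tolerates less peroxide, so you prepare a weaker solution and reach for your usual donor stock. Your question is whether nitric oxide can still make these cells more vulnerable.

Dilute the donor as well, and let me explain why. In E. coli, respiration stops at roughly a twentieth of the donor dose needed to inhibit catalase almost completely. Stopping respiration promotes iron-driven peroxide damage, but you cannot stop it twice. Additional NO helps mainly by disabling catalase, and it also brings some protection. Take catalase away, and that protection can erase the sensitization you came to measure.

For E. coli, you would start with 0.06 mM DEA NONOate and 0.5 mM peroxide. Neither those numbers nor the reversal is guaranteed in your organism. So find the least donor that stops oxygen consumption, and span that dose to five times higher. Include your old dose for comparison. Cross the series with peroxide levels around the one that just prevents growth, including each agent alone and untreated cells.

Now divide the combined surviving fraction by the product of the two single-agent fractions, and take log10. Below zero, you have sensitization. Above zero, you have protection. Inspect the whole grid before declaring that no detectable target remains.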